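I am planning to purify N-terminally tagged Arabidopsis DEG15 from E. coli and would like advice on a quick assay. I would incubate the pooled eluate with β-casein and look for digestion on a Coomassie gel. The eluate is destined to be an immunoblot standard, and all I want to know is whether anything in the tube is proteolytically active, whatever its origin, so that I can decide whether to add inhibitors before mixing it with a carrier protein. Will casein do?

The deciding detail is that any protease in the tube counts as a yes for you. Substrate choice becomes a problem when someone takes cleavage in vitro as evidence that DEG15 specifically removes peroxisomal presequences. Even the malate dehydrogenase precursor cannot show that by itself, since an unrelated protease reportedly cuts it in the right place. You are making no claim about specificity or about which enzyme is responsible, so casein is a sound choice. It is loosely folded and many proteases digest it readily.

1. Dissolve β-casein at 1 mg/mL in the buffer in which you will keep the standard, so that the test reflects the conditions you care about.

2. Mix 20 µL of this with 20 µL of eluate, taken before you add any inhibitors.

3. Prepare a tube of casein with elution buffer to check that the substrate is stable. Prepare another of eluate without casein, so that you do not mistake its own bands for fragments.

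4. Set up casein with a little trypsin to show what digestion looks like on your gel.

5. Immediately take 10 µL from each tube, heat it in SDS sample buffer at 95 °C for 5 min, and freeze it as your starting sample.

6. Incubate the remainder at 30 °C, and sample in the same way after 3 h and the next morning.

7. Separate the samples on a 15% SDS gel and stain with Coomassie. Compare the intact casein band across the time points and look for smaller fragments.

If casein fades or fragments with eluate while staying intact in buffer, the preparation contains protease activity, so add a broad inhibitor cocktail before the carrier. If it survives the eluate and the trypsin control works, record no detectable activity under these conditions, add the carrier, and freeze the standard in aliquots.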